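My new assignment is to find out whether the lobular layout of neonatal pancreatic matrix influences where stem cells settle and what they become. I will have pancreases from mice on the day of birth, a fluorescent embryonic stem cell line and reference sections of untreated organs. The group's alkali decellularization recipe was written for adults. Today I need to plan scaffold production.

The usual move would be to soften the adult recipe, but even 20 minutes in 10 mM NaOH can collapse newborn matrix. I would lose the very layout I am supposed to test.

So my first step is to crosslink each organ while its cells still prop it open. I will dissolve the carbodiimide EDC hydrochloride at 0.96 mg/mL (5 mM) in 0.1 M MES, pH 4.7, and immediately shake fresh tissue in it for 5 minutes at room temperature. Only after rinsing will I extract with acetone for 2 hours, clear in 10 mM NaOH and digest with DNase I, rinsing each time. Three days of antibiotic PBS and 4 hours in medium will ready the scaffolds.

I will seed only after seeing open lobules, continuous laminin and no cell remnants, with native and EDC-free samples alongside.

Stem cells can survive on such scaffolds for six days, but I should expect most to stay outside if I seed from above. Effects on differentiation and stiffness are untested, so any claim about cell fate will need its own controls.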